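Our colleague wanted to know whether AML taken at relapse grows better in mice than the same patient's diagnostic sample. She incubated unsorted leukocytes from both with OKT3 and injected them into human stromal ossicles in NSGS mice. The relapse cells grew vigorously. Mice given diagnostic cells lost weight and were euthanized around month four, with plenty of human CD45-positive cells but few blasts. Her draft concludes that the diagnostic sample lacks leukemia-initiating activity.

That conclusion may mistake a shortened experiment for an inability to engraft. The sick mice probably had graft-versus-host disease, which CD3 staining of stored cells would help confirm. OKT3 pretreatment can fail after injection into an ossicle, possibly because coated T cells are cleared less well there than in blood. Vigorous leukemia seems to suppress the survivors, so the relapse group offers no reassurance.

She should repeat both groups intravenously, since circulating AML colonizes established ossicles about as well, without irradiation. Use ossicles aged 4–8 weeks. Incubate with 1 µg OKT3 per million cells for 15–30 minutes and inject 0.4–1.0 million cells per mouse, unwashed.

Monitor weight regularly and blood monthly. Among human CD45-positive cells, score those bearing CD33, CD34 or CD14 separately from those bearing CD3, calling each population positive at 1% of analyzed cells. Examine individual ossicles at about 30 weeks, or at humane endpoints, and confirm patient mutations.

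Support for this advice is limited and other labs report mixed results, so she should verify that T cells stay low before comparing the samples.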